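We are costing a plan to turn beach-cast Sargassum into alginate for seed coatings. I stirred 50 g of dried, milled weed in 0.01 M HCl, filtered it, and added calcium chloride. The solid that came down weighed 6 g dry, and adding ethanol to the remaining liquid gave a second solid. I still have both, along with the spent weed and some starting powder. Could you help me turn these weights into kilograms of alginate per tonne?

Keep 120 kg per tonne out of the budget for now. Acid this weak frees fucoidan but little alginate, and calcium precipitates other material too. Your solid could hold more fucose than mannuronic acid, making that estimate severalfold too high, possibly tenfold. The evidence is thin and comes from kelp, so test your Sargassum directly.

1. Wash, dry and reweigh both solids. Dry and weigh the spent weed.
2. Hydrolyse portions of these, the starting powder and a known alginate in 72% sulfuric acid (30 °C, one hour), then 4% (121 °C, one hour).
3. Measure mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography. Determine ash separately.
4. Correct the two uronic acid mass fractions for recovery from the known alginate, add them, and multiply by 0.907 to get the alginate fraction.
5. Calculate kilograms per dry tonne as 1,000 × grams of solid × alginate fraction ÷ 50.

Include the ethanol solid, because alginate can escape calcium. Together, the solids should contain no more of any sugar than the weed lost. Name and price each by its measured composition.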